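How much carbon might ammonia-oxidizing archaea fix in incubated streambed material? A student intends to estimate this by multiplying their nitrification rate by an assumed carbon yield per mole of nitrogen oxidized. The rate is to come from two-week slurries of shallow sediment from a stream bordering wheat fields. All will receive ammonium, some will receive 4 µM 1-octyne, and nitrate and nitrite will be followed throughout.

Let A and B be the archaeal and bacterial rates of nitrate plus nitrite production, and let Y be the archaeal carbon yield. The quantity wanted is YA.

Ignoring growth for the moment, the control rate is A + B. If octyne spares archaea and leaves a fraction f of bacterial activity, the treated rate is

T = A + fB.

Multiplying by the yield gives

YT = YA + YfB.

The obvious estimate is therefore too high by YfB, and the two measured rates cannot separate three unknowns. Nor can f be set to zero. In shallow stream slurries, bacterial ammonia oxidizers go on multiplying and nitrate goes on forming at this dose, even with replenishment.

Evidence about the bacteria must come from another measurement. Run bacterial amoA qPCR on initial and final samples from both treatments. If neither shows growth, lengthen the incubation. If only the control does, YT is a reasonable estimate, with comammox unresolved. If bacteria grow under octyne, report T as "octyne-resistant nitrification" and do not convert it into archaeal carbon fixation.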